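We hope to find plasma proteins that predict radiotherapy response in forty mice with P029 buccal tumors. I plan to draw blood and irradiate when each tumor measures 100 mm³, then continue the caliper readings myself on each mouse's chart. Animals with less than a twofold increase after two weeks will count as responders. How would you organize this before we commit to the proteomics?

Your responder labels all depend on a 100 mm³ cheek reading. In irradiated P029 mice measured by one person with the chart in view, that often corresponds to barely any tumor on CT, and calipers show only some 60% of CT change. You could mislabel responders. Shuffle entry-stage and vehicle-injected mice, and have someone blind to status and charts measure twice, reshuffling between passes and entering zero for no palpable tumor. Enroll by caliper only if the groups reliably separate, and calculate response from baseline and follow-up scans before running the plasma.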